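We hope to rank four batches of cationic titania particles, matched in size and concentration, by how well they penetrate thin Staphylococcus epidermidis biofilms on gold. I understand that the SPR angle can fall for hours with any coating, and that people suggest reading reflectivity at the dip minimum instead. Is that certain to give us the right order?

Record minimum reflectivity, but calibrate it against imaging before ranking anything. Its early rise distinguishes cationic ceria-silica particles in Staphylococcus aureus films. Even there, ranking by it is only worth trying, and your material and species both differ. Run cationic, anionic and particle-free channels side by side, with particle brightness calibrated, and take hydrated confocal images at 3–4 hours. Compare the amount at the base with the control-subtracted reflectivity change since injection. If they track each other, try ordering your batches by the size and speed of the rise, and follow the angle for 24–48 hours for support.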